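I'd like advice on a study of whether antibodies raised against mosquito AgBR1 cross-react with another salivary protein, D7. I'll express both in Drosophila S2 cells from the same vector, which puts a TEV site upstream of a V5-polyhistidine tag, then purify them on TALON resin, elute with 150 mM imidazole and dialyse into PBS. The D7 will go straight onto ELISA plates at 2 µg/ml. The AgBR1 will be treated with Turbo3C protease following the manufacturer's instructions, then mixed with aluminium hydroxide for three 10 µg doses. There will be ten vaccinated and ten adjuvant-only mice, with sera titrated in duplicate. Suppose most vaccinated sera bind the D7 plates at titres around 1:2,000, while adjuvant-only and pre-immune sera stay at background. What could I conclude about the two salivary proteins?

Binding to the D7 plates indicates cross-reactivity between the salivary proteins only if the immunogen and coating antigen share nothing else. Both begin with the same linker and V5-polyhistidine tag. The D7 keeps these, so the interpretation depends on their removal from AgBR1.

Incomplete cleavage often leaves a little tagged protein, but the problem here is much larger. Turbo3C is a rhinovirus 3C protease that recognises LEVLFQ/GP, whereas the vector encodes a TEV site, typically ENLYFQ/G. The enzymes are not interchangeable, so essentially all the AgBR1 will remain tagged, however carefully the instructions are followed. Three 10 µg doses in alum can readily raise antibodies to V5, the linker and polyhistidine, and these could account for the entire 1:2,000 titre. Adjuvant-only and pre-immune sera would stay at background either way, since neither reflects exposure to the tag.

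Shared S2 cell contaminants or insect glycans could add to the signal after a single TALON purification. Their contribution is less certain, but they would likewise produce binding without any shared protein epitope.

The result would therefore establish nothing about cross-reactivity between AgBR1 and D7 themselves. The likeliest explanation is antibody against the common tag region. The AgBR1 should instead be cleaved with TEV protease, passed back over TALON to remove free tag, uncut protein and His-tagged protease, and checked by anti-V5 blot before immunisation. Sera should then be tested on tag-free D7, alongside an unrelated S2-expressed protein from the same vector. Existing sera could be assessed the same way after absorption with that unrelated protein. Only binding that persists on tag-free D7, and is competed by tag-free AgBR1 but not by the unrelated protein, would support true cross-reactivity.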